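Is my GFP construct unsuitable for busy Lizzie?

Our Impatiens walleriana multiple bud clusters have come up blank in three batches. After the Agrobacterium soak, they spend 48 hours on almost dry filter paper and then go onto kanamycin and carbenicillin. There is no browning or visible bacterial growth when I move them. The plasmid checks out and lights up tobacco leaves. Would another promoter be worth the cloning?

Try six days of co-culture first. These clusters typically express little or nothing after two or three days with Agrobacterium, and need six or seven. Your nearly dry paper can prevent overgrowth for up to ten days, so use the time it buys you. Keep ten clusters per 100 mm dish, with about 40 µL of inoculation medium and no agar, at 24°C in darkness. Watch for drying and overgrowth, then select as before. Evidence across cultivars is limited, so run a three-day control and score both equally long after inoculation.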